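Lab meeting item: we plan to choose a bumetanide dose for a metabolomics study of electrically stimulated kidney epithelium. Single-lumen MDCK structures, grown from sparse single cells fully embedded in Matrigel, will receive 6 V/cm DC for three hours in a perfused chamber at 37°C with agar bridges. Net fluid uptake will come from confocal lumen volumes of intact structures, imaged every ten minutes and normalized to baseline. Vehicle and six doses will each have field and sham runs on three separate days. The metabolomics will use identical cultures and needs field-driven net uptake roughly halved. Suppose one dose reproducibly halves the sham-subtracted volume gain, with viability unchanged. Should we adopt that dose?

We need a dose that halves field-driven net fluid uptake, so we start with whether lumen volume measures that quantity. MDCK cells grown singly within Matrigel form closed cysts with their apical surfaces facing inward. Fluid transported inward accumulates in the single lumen, and because it is effectively incompressible, the volume gained equals inflow minus outflow. This orientation also exposes basolateral NKCC1, bumetanide's target, to the bath.

We might worry that the drug increases leakage as well as reducing secretion. That would matter if we were assigning a mechanism or claiming half inhibition of NKCC1, but net uptake already includes any leak. Rupture would make the volumes harder to interpret, but we are measuring intact structures, and imaging every ten minutes should reveal substantial collapses. Field-induced deformation could fool a single cross-section, whereas confocal volumes account for shape and separate the lumen from swelling or shrinkage of the cells.

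Next we ask whether something else could mimic the reduction. Bumetanide may alter resting transport, but each dose has its own sham, so we subtract that effect. Agar bridges keep electrode products away, and perfusion at controlled temperature limits heating, which vehicle and drug runs share anyway. Unchanged viability argues against cell killing, while replication over three days makes a lucky pick among six doses unlikely.

That leaves transfer to the metabolomics. Drug access and the relation between flux and fractional volume gain could differ in another culture format, but we are using identical cultures, so the calibration applies directly.

We see little risk that this result misrepresents the reduction we need, and we should adopt the dose.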